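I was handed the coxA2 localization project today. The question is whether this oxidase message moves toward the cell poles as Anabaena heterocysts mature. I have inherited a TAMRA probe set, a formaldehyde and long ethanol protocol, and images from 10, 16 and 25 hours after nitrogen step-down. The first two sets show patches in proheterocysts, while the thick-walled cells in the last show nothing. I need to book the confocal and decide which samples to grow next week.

I should run the next culture out to at least 48 hours, well past that empty sample. My instinct was to crowd the harvests before 20 hours, assuming older cells only get harder to label, but that would leave me describing immature cells. Heterocysts can become undetectable near the end of day one and detectable again a day later. Probably the newly finished envelope resists ethanol and then grows leaky, though that is an inference.

I'll fix at 18, 25, 32, 40 and 48 hours, since I don't know when recovery starts or whether our strain shows it. Each harvest gets an unprobed aliquot for stage-matched background, a ribosomal RNA probe for access, and an RNA extract to measure coxA2 independently.

I'll be tempted to call any bright late cell a second-round proheterocyst. To settle that, I'll classify cells with the probe channel hidden, counting those with weak pigment and a thick brightfield envelope as mature. Then I'll score patch positions and record the fraction labeled, because the accessible cells might be an unrepresentative older group.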